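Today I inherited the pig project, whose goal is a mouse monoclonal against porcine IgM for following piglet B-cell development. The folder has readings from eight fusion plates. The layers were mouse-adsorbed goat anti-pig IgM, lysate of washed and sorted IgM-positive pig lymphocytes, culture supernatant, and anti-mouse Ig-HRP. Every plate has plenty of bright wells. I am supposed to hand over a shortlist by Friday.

What else could hold mouse antibody in those wells? The goat coat could, since adsorption with mostly IgG may spare antibodies that recognize mouse μ chains. Brightness might then mean only IgM secretion. I am extrapolating from anti-human serum, so I'll try unrelated mouse IgM on the coat alone.

I also need a second readout that is blind to IgM. I'll run duplicate plates with protein G-HRP, coating them with F(ab')2 fragments because whole goat IgG would bind that detector. Lysate-dependent wells that both readouts find will head my shortlist.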